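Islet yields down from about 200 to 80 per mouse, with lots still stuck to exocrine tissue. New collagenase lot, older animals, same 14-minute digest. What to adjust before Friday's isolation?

This sounds like underdigestion, most likely from the new lot, with the tougher pancreas of older mice adding to it. Compare the two certificates and match collagenase activity rather than weight, provided the units are comparable. Check neutral protease too, since too little leaves islets attached. If you get only one attempt, I would match activity and digest for about 17 minutes at 37°C.

Better still, test 14, 17 and 20 minutes on age-matched mice before Friday, or on Friday's first three, keeping the shaking constant. Stop with ice-cold buffer containing serum or BSA when the tissue shakes into a fine, sandy suspension. Chunks and exocrine collars mean go longer, while ragged or fragmented islets mean you have overshot. If 20 minutes is insufficient, raise the enzyme by about 25%. Any remaining old lot, run alongside, will separate the effect of lot from age.

Check inflation as well, because extra time won't rescue unperfused tissue. Larger mice may need 3 mL or a little more through the duct to fill the splenic tail.

Keep the gradient pellet and stain a little with dithizone, since islets with attached acinar tissue sink and can often be recovered by handpicking. If no condition frees them cleanly, request another lot or switch to a purified blend such as Liberase TL.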